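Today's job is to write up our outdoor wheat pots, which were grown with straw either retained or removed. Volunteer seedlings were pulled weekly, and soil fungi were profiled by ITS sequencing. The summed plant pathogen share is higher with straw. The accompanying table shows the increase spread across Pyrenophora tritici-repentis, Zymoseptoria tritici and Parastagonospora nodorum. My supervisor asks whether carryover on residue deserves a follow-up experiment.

I will recommend the follow-up and report the guild difference with its confidence interval. A pathogen total can mislead when its movement comes mostly from a fungus living on some overlooked plant, such as moss that survives weeding. Then I would refit without that fungus before suggesting any mechanism. Here, all three responding species are established wheat pathogens, so the signal already concerns our crop, and removing them would discard the finding. Residue carryover is a reasonable hypothesis. Since read shares do not measure disease, we should also score leaf symptoms next season.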